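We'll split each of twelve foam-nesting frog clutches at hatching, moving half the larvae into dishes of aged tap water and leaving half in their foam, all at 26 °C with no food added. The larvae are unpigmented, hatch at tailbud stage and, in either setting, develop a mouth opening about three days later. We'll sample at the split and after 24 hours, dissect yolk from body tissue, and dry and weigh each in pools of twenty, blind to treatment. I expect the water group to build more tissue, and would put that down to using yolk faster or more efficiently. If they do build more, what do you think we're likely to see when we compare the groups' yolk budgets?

Let's start with where extra tissue could come from. Withholding food wouldn't by itself stop a larva from eating foam or microbes, but you finish about two days before the mouth opens, so feeding is out. Aged tap water offers very little dissolved organic matter to absorb through the skin, and unpigmented larvae are hardly candidates for a substantial algal subsidy. That leaves them living on what came in the egg.

Could they just look heavier? They may well swell in water, but drying removes that. Salts would stay behind, though at roughly 1% of the absorbed water's mass they could explain only a small difference. Adhering foam would tend to make the foam group heavier, which works against the result we're supposing.

The dissection deserves a thought, because amphibian yolk sits inside cells, and your yolk fraction is largely future gut. Some material could move into the body fraction simply through development, so your efficiency will be an apparent one. Blinding can't remove that, but similar mouth-opening times argue against a large stage gap, and any such transfer would still appear as less yolk remaining.

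So the budget should close, with yolk lost equalling tissue gained plus whatever is respired or excreted. Which term is likely to move? Suppose, for illustration, that foam larvae use ten units of yolk to build seven of tissue. Building 20% more from the same yolk would mean cutting their losses from three units to 1.6, nearly half. Building it at the same efficiency would just mean using twelve units. Foam could impose costs through accumulated ammonia or restricted oxygen, but those would probably slow yolk use too, and water brings its own costs in ion regulation and movement. I can't see an obvious source for such a large saving.

Your samples at the split let you separate these possibilities within each clutch, although efficiency will be noisier, being a ratio of two small differences.

If the water group builds more, then, I'd expect it to have less yolk left, with broadly similar tissue gained per unit of yolk lost and equal or slightly lower total dry mass. Faster yolk use is the likelier explanation, and I'd run the comparison as planned.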